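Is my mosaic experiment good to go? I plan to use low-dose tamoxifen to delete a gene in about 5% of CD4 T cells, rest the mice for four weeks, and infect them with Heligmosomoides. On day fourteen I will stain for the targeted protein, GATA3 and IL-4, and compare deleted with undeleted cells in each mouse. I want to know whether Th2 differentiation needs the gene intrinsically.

Best answer: People will ask about tamoxifen side effects, but both populations get the same exposure and a month's rest.

I would look instead at whether the mutants can spoil their neighbours' surroundings. When cells supply their own differentiation cue, losing most suppliers can hold everyone back. With high deletion rates, undeleted cells can fail to become Th2 too, probably from IL-4 shortage. The populations then look alike despite an intrinsic defect, and a mixed marrow chimera is needed to decide.

That requires mutants numerous enough to dent the supply. In your mice, 95% of CD4 cells keep the gene, which is more than a standard half-and-half chimera would provide. Go ahead, and compare GATA3+ IL-4+ frequencies within mice by a paired test, using the undeleted cells as your controls.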